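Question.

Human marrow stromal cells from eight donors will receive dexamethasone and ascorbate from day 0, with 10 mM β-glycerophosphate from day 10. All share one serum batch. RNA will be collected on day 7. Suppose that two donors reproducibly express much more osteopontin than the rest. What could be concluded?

Model answer. The protocol includes a heavily dosed precursor, and overdriving a process can reduce its useful output. With β-glycerophosphate, release varies with donor, culture age and feeding, and the freed phosphate can alter osteopontin and worsen mineral. Labs disagree on this, so exposed cultures merit checking against 3 mM sodium phosphate, with calcium-to-phosphate ratios.

For that to explain a donor difference, the supplement must be present before sampling. Here the RNA is collected three days before any is added, and every donor has received the same basal medium. The ordinary reading therefore stands, with no change of protocol: these two donors' cultures express more osteopontin during early induction under these conditions.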